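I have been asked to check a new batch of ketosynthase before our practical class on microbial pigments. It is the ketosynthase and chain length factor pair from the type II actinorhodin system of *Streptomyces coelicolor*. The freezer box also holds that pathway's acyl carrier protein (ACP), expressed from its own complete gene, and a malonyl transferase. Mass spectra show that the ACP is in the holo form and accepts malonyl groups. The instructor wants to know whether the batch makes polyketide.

Is the pathway's own carrier a fair partner for this test? I would hesitate if it had been cut out of an iterative type I synthase. A normally tethered ACP can load well yet give no product with an active ketosynthase, which is a reason to run *E. coli* holo-ACP beside it. This carrier, though, belongs to a type II system. It is a complete protein whose natural job is to find this ketosynthase in solution, so I will use it as planned.

I will mix the ketosynthase pair, holo-ACP, transferase and malonyl-CoA under our usual conditions. A second tube will lack the ketosynthase, and a third will contain enzyme pretreated with cerulenin. After incubation I will acidify, extract with ethyl acetate and run LC-MS. With no reductase present, I should look for the usual cyclized octaketides, SEK4 and SEK4b.

The loading spectra tell me only that the carrier is ready. The batch passes if those products appear in the complete reaction and are suppressed in both controls.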